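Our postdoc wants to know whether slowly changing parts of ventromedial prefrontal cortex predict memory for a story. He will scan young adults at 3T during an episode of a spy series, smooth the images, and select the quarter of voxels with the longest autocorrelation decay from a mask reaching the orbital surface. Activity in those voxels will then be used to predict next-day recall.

The mask reaches tissue beside the sinuses, where temporal signal-to-noise ratio (tSNR) is often low. In smoothed viewing data from this region, low-tSNR voxels tend to have longer decay. His selection could therefore collect the poorest voxels, although one might expect noise to exclude them.

Because laboratories' results disagree, he should first plot decay against tSNR in each participant, using the mean before denoising divided by the temporal standard deviation. If the slope is consistently negative, he should regress decay on tSNR across the mask, select the top quarter again from the residuals, and run the recall model on both selections.

The reason for the association remains open. Susceptibility artifacts may lengthen autocorrelation, or the tissue may have large, slow, real fluctuations that depress tSNR. The plot cannot distinguish these, and the procedure is the same either way, but the adjusted selection cannot be assumed more accurate. He should report both maps and link slow cortex to memory only if both selections support it.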